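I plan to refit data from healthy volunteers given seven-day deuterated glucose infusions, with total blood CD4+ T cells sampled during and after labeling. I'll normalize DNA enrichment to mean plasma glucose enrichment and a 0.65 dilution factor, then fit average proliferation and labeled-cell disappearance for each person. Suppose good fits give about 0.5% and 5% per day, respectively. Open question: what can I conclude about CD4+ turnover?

Deuterium enters DNA during replication, so uptake reflects proliferation across the whole pool, while its loss describes only recently divided cells. Could those cells saturate within a week? At 5% daily, they turn over only about 30% in that time, and the fitted disappearance term already allows for this. A large hidden contribution would require much faster cells, which should produce an early plateau and a sharp post-infusion drop. Good fits argue against that.

Blood CD4+ cells therefore renew at about 0.5% daily, equivalent to replacing the pool in roughly 200 days. Recently divided cells disappear faster, with a half-life near 14 days, indicating heterogeneous turnover without implying a shrinking pool.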